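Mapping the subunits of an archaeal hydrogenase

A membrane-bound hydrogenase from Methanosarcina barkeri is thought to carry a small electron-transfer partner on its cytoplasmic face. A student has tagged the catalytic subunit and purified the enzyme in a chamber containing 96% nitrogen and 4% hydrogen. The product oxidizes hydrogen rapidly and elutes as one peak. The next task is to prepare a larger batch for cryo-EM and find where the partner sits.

Before scaling up, find out which atmosphere keeps the partner attached. Excluding oxygen protects metal cofactors, but hydrogen is a substrate and can reduce the complex, possibly weakening a contact. A core that has shed its partner can still be active and uniform.

Divide one batch of cells in two. Purify half in the chamber and half in air, with identical lysis and buffers. For each gel-filtration peak, divide the partner's band intensity by that of the tagged subunit, and confirm the partner by mass spectrometry. If air gives the higher ratio, work in air from lysis through grid freezing. Reserve chamber material for activity and active-site structure.

The precedent is E. coli formate hydrogenlyase, which loses essentially all its FdhF subunit under hydrogen but keeps some in air, at the cost of a damaged [NiFe] site. That evidence covers one enzyme and the mechanism is unproven, so let your own ratios decide. Describe any map from aerobic material as the air-exposed complex, and interpret its metal sites cautiously.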